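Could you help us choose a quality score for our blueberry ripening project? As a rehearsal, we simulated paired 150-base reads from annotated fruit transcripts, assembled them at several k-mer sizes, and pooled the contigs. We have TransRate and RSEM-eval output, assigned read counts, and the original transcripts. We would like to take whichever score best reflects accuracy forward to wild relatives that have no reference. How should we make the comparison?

The standard approach is to correlate each score with accuracy once, but that blends two things: how a tool handles redundant contigs and how well it grades the others. Pooled assemblies often contain correct contigs nested inside longer ones. Probabilistic read assignment can give the longer contig everything and send the shorter to the bottom score, although its alignment accuracy remains good. This can hurt the tools so unequally that it determines which comes first. I would therefore compare them both with and without those contigs.

1. Find reciprocal best alignments between contigs and fruit transcripts. Tally contigs without a match separately, and do not assume they are wrong.

2. Compute accuracy as F = 2PR/(P + R). Divide correct bases by contig length for P and by transcript length for R.

3. Graph both scores against F, watching for a strip of bottom scores that stretches into high accuracy.

4. Flag contigs at TransRate's minimum. For RSEM-eval, begin with impact scores at or below zero and check that cutoff against your read counts. Keep negative values unchanged in calculations.

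5. Confirm that accurate flagged contigs sit inside other contigs and have hardly any assigned reads. Some other flagged contigs may be real misassemblies.

6. Compute both Spearman correlations over every matched contig, averaging tied ranks.

7. Drop contigs flagged by either tool and compute both again on the identical remaining rows.

8. Tabulate the analyses together, giving contig counts, correlations, and differences with paired bootstrap intervals. Include each tool's flagging rule and number flagged.

The first analysis describes the scores as you would receive them. The second describes grading among read-supported contigs, and cannot stand alone because the scores themselves selected its rows. Declare a better tool only when both agree. If they conflict, report that the ranking rests on the bottom-scored contigs. One assembler is thin evidence for a general preference, so repeat the comparison if you change yours.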